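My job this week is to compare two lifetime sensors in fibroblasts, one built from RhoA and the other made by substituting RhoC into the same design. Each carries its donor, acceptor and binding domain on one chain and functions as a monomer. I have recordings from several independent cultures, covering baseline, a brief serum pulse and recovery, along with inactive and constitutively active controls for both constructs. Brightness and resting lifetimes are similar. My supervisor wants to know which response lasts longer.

Moving a tagging design between isoforms causes assembly trouble when the protein needs a multimer to work. CaMKII is the case I remember: its subunits phosphorylate their neighbours to stay active, so tags that disrupt the holoenzyme should shorten the signal. My sensors function as monomers, however. They have no such assembly to lose, so I have no reason to size them and can go straight to the usual analysis.

1. I'll apply the same photon-count and movement criteria to both groups, then extract lifetimes with the same instrument response and fitting settings.

2. I'll subtract each cell's mean baseline lifetime and orient the change so that activation is positive. The inactive controls should stay essentially flat through the serum pulse.

3. Starting after the peak, once serum has washed out, I'll fit R(t) = A exp(−t/τ) + C. Here A is the decaying amplitude, τ is the decay time and C is any remaining offset. I'll inspect the residuals and make sure the recording covers enough of the recovery. If one exponential fits poorly, I'll use time to half recovery for both sensors.

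4. I'll plot decay time against brightness, as I routinely do, to see whether expression level affects recovery.

5. I'll summarize cells within each culture, then calculate the difference between sensors and its confidence interval with cultures as the replicates.

6. For the figure, I'll scale traces to their peaks, which leaves τ unchanged. If we also want to compare response sizes, I'll calibrate each against the span between its own inactive and active controls, because the constructs may have different dynamic ranges.

Decay time is independent of signal scale, so it answers the question directly. If one sensor recovers reliably more slowly, I'll tell my supervisor that this isoform's response lasts longer under our stimulation conditions.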